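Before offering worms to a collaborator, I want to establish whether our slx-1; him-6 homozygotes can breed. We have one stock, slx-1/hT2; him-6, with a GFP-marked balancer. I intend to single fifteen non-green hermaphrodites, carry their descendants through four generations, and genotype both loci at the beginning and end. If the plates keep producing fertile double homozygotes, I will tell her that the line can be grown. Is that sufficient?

A hasty verdict could mistake a stray heterozygote's offspring for breeding double mutants, and your genotyping covers that. Rebuilding by another route matters when a balanced stock gives no survivors and someone wants to call the genotype lethal: this very combination gives zero from nT1 stocks yet breeds from hT2 stocks. Your claim would rest on living, fertile homozygotes, which demonstrate directly that the line can grow. No second balancer is needed. Go ahead with your one stock, and send the worms once the fourth generation's genotypes check out.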